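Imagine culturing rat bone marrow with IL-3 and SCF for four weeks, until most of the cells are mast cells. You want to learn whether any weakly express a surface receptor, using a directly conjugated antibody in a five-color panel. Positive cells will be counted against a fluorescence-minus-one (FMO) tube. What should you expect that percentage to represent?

Each reading sums autofluorescence, spillover, nonspecific binding and specific binding. The FMO contains only the first two, so anything above it could be either kind of binding. Mast cells in long-term mouse IL-3 cultures can stain dimly and nonspecifically, which makes an inflated percentage a possibility in rat cells.

To estimate the third term, replace the receptor antibody with a control matched for isotype, fluorochrome and concentration, leaving everything else unchanged. If this tube matches the FMO, keep your gate. If it stains higher, gate above its dim population and confirm that known positives still clear it.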